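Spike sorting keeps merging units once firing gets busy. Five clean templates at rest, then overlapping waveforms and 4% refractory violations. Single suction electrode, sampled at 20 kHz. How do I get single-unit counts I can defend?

The likeliest cause is spike collision, which one electrode can only partly resolve. I would report single units over the range where you can validate them, and multiunit activity above that. At 200 spikes per second overall, roughly a third of spikes fall within 1 ms of another.

Build templates from isolated spikes at rest and during gentle stimulation, then use matching that subtracts each fitted spike and searches the residual. Upsample fourfold for alignment, since 20 kHz leaves few points on a narrow peak.

Two other causes are worth separating. Spikes shrink during fast firing and can drift into a neighbour's template, so plot amplitude against the preceding interval and allow modest scaling if they correlate. Stimulation also recruits previously silent fibres, which show up as new shapes or normal-looking spikes at impossible intervals and need their own templates. Collisions instead look like sums of known waveforms. Inspecting about 50 violating pairs should show which dominates, and will expose any double detections.

To find your limit, insert known spikes into real recordings at increasing rates and sort them blind. Set acceptance criteria before comparing groups, for example at least 90% precision and recall, with fewer than 0.5 to 1% of intervals under 2 ms. Apply these to the busy period alone, because quiet stretches flatter the result. Your 4% can imply far more than 4% contamination, and deleting the offending spikes only hides it.

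If you mean the number of units, report five as a minimum. For spike counts, give each accepted unit's validated range and the unassigned fraction, and treat the animal as the replicate. Use rectified, integrated activity for the peak response, since threshold counts also saturate.

If you need single units at peak firing, split the nerve into finer filaments with two or three active fibres and use a tighter pipette. Recording at 40 to 50 kHz helps alignment, but having fewer fibres helps much more.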